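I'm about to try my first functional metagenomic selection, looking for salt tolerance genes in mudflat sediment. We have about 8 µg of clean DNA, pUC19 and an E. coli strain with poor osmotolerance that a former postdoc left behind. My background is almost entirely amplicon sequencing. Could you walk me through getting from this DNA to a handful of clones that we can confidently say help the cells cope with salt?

I'd build a small-insert library in a good cloning strain, move it into your sensitive strain for selection, and trust only plasmids that confer tolerance again in fresh cells.

Test the strain first. Confirm that it's ampicillin sensitive, then plate cells carrying empty pUC19 on LB with 100 µg/ml ampicillin and roughly 0.2 to 1.0 M NaCl. Choose the lowest concentration that prevents colonies at your intended plating density, around 100,000 cells per plate. If the defect barely shows on LB, which supplies osmoprotectants, try minimal medium.

Keep half your DNA in reserve. Shear the rest, gel purify 2 to 6 kb fragments under blue light, repair the ends and ligate into SmaI-cut, dephosphorylated pUC19 at about three inserts per vector. A partial Sau3AI digest cloned into BamHI also works if you can't shear, though the trial digests use up DNA. If the enzymes struggle, repurify, since humic acids can persist in apparently clean preps.

Desalt the ligation and electroporate into commercial DH10B. Aim for at least 100,000 clones, about 300 Mb at 3 kb each, and check 20 colonies, looking for at least 80% with inserts. Scrape the plates, freeze aliquots and prepare pooled plasmid. Avoid amplifying in liquid, where fast growers take over.

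Transform the sensitive strain, recover for an hour without extra salt, and plate five to ten times the library size on your selective medium, alongside empty vector. Pick colonies over two to four days and restreak on salt. If nothing grows, drop the NaCl by 0.1 M.

Miniprep 20 to 50 survivors, end sequence to remove duplicates, and retransform fresh cells, which eliminates host mutations. Compare three transformants each against vector across a salt series, including no extra salt to expose general growth advantages. KCl and osmotically matched sorbitol help distinguish sodium tolerance from general osmotolerance. Finally, sequence the best inserts and subclone individual genes, checking that disrupting the candidate removes the benefit.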